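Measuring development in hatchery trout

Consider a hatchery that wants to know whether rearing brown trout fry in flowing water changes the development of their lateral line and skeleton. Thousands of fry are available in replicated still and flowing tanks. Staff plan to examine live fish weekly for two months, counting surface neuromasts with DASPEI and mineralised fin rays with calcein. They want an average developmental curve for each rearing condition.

The simplest scheme would bring the same fry back for both stains every week. It assumes that earlier staining has no effect on later counts. In developing threespine sticklebacks, calcein can be reapplied weekly, whereas repeated DASPEI makes neuromast labelling unreliable. The observation is an anecdotal one on which laboratories differ, and whether trout respond similarly is an open question. Lower doses and longer gaps have not been shown to avoid it.

With abundant fry and only average curves required, the hatchery loses little by avoiding repeat exposure. The following stickleback procedure provides a starting point.

1. Reserve individually identifiable fry in each condition for bone, housing them singly. Immerse them weekly for 10 minutes in 0.2% calcein in zebrafish embryo medium, with no DASPEI.
2. For neuromasts, draw new fry from each tank, covering the range of sizes. Apply calcein in the same way and, after one to two days, 0.025% DASPEI in embryo medium for 15 minutes. Score them and exclude them from later staining.
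3. Verify that the recipes suit trout. Existing rays should remain recognisable as others appear, and both structures should be clear at every size sampled.
4. In parallel, give a small group DASPEI weekly for the whole two months. Compare its counts and brightness at each session with those of equally developed siblings that are new to the dye, matching handling, anaesthesia and imaging.

If the restained fry alone deteriorate, single exposure should remain the rule. Deterioration in both groups calls for a look at developmental stage, handling and the dye before work continues. Strong, matching labelling throughout would justify restaining in future.

This arrangement is usable, although its advantage over alternatives is unproven, and it gives up individual neuromast histories. The hatchery does not need those, so it should build its neuromast curves from fry stained once and run the comparison alongside.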